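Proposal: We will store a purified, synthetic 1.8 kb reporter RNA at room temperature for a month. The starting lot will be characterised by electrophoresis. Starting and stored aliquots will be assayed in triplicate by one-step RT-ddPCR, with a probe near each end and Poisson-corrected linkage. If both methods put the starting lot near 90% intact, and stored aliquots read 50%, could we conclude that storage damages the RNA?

Review: Integrity is inferred here from a copy, which raises the question of whether copying creates the apparent damage. That can happen when a region is missed, or when pieces copied from one molecule drift apart before counting. Hexamer-primed cDNA made in a tube can make sound RNA look broken in this way.

The applicants, however, partition the RNA before copying it, so its products stay together. With two regions, purified synthetic RNA and Poisson correction, this workflow can come close to electrophoresis. Laboratories get mixed results for unknown reasons, so either workflow needs checking on RNA of known integrity, but the starting lot already serves that purpose. Given the agreement described, the fall would support damage during storage. I recommend proceeding as written.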